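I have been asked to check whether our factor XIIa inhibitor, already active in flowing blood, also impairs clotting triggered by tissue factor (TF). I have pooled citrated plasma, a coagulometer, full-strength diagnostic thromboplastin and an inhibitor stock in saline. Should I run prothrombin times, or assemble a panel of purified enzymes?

Solvent interference is the usual worry, but the stock is in saline.

I would be treating one condition as independent of a factor, which is risky if that factor helps whenever the trigger is only moderate. That can happen with immobilised TF at arterial shear. Blocking factor XIIa may remove more fibrin there than on bare collagen, so collagen/TF belongs among the primary test surfaces. Labs differ on this, and anyone perfusing should check it locally.

However, that requires TF to leave factor XIIa something to contribute. Full-strength thromboplastin clots static plasma in seconds, and even severe factor XII deficiency leaves the prothrombin time normal. I will therefore run ordinary prothrombin times across our dose range against saline, and read reproducible prolongation as activity beyond factor XIIa.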